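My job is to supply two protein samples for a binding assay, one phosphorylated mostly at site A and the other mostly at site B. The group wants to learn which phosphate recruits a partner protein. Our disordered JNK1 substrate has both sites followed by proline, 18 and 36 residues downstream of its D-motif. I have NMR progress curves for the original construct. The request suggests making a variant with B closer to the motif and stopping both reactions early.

I should make the wanted site serine and the other threonine, with matched flanks, keeping both downstream. At these spacings, JNK1 follows acceptor and flanks far more than distance, so moving B could enrich the wrong phosphate. I will fit p(t) = 1 − exp(−kt) and calculate r = k_fast/k_slow. Stopping at 90% leaves the unwanted site at 1 − 0.1^(1/r), still 21% when r = 10. Published experience is mixed, so I will verify both occupancies and check whether the substitutions themselves alter binding.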